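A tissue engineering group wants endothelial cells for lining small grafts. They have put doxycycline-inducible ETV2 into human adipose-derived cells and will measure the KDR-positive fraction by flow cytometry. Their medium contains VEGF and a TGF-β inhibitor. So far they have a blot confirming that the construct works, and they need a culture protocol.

Compare induction schedules side by side before committing to one. The reason follows from how a positive cell arises:

Positive cells = starting cells × fraction activated × fraction of those surviving × fraction of survivors retaining the marker.

Simply maximizing exposure considers only activation. With a normally transient factor, further exposure may reduce the last two terms. In zebrafish fast muscle, expect robust ectopic kdrl:GFP after one Etv2 heat shock and essentially none after four given 12 hours apart. Yet human cultures can convert during days of continuous induction. The fish evidence is qualitative and the difference is unexplained, so measure each term in your cells.

1. Check the natural time course. ETV2 peaks at specification and then falls, which justifies trying one pulse alongside sustained induction.

2. Activation requires competent cells, so vary the culture age at a single induction to find when they respond.

3. Exposure outlasts the stimulus, so measure ETV2 protein and transcript after washout, along with KDR onset. Pulses that arrive before clearance approximate continuous exposure.

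4. Compare one, two and four pulses with matched starting and scoring days. Add continuous induction for several days, extending to about ten, with and without subsequent withdrawal. Give identical doxycycline to cells lacking the construct. Score mature markers as well as KDR, because withdrawal improves maturation in adipose-derived cells.

5. A positive fraction can hide cell loss, so record viable counts and culture health. Track individual cells, stain for apoptosis and score again after longer recovery to separate death from delay. Fading cells may be dying or reverting, so do not automatically add doxycycline.

6. Marker activation does not establish function. Keep supplying VEGF, and confirm that lineage-labeled cells join perfused vessels, expecting fewer to do so than express KDR.

Adopt the schedule that yields the most viable, functional endothelium.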